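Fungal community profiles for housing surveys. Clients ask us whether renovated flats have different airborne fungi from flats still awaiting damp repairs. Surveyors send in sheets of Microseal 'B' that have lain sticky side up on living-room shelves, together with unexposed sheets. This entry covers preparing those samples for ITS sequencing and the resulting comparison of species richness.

1. Bead-beat the film with its dust still attached. This gives about the same DNA recovery as free spores. Extracting a dried acetone or ethanol wash can lose all amplifiable DNA, leaving richness estimates that mostly reflect contaminants.
2. To do so, cut several 3 × 1 cm pieces, since dust settles unevenly. Join only the edges of each, so beads can enter, and give each its own PowerSoil Pro tube with 800 µL of lysis buffer.
3. Break the spores with two sets of three 45-second runs at 4.5 m/s. Pause 15 seconds between runs and ice after each set to limit heating.
4. Confirm that the adhesive is intact, because shed glue can mean failed recovery. Finish the kit with a 36 µL elution.
5. Include unexposed film, reagent blanks and equal spore spikes with and without film, because evidence covers few species.
6. Check by qPCR that samples exceed blanks before sequencing and comparing richness at equal depth. Indoor catches can be small, so choose exposure times from a weekly pilot.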